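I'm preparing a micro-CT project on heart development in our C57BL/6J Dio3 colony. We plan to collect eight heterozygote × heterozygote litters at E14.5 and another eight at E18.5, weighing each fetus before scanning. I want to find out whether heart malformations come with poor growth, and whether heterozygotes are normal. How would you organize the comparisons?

The standard choice is to measure everything against wild-type littermates, but in this cross they are affected too. At E14.5 they are as underweight as the nulls, and some have heart or palate defects. You could miss the growth deficit entirely and wrongly clear the heterozygotes.

Breed wild-type × wild-type litters in parallel for both dates, using colony mates of the same age and parity as your carriers, ideally their wild-type siblings. Keep mating windows short. Scan these fetuses as a fourth group, and never combine them with the intercross wild types.

At each age, compare genotypes within litters, then compare the crosses using litter means. Keep the ages apart because intercross fetuses become the heavier ones by E18.5, although nulls only slightly.

Plot heart findings against weight for all four groups. At E14.5, expect low weight to mark affected fetuses better than genotype does, though that doesn't show that they would catch up. If your two wild-type groups differ, report both, and judge the heterozygotes against each.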